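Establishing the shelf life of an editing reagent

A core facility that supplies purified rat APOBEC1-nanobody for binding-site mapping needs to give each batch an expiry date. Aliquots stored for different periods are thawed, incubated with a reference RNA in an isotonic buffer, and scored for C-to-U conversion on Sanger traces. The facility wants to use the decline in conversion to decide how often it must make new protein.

Measuring decay requires a visible starting signal. Isotonic buffer is likely to make every aliquot look expired, since editing becomes undetectable at just 75 mM NaCl, or at 25 °C. Assay all aliquots overnight at 37 °C in about 20 mM NaCl, including salt from storage buffer. Fresh enzyme should reach roughly 25% conversion. The inhibition is reversible, so users can target the enzyme in cold saline before switching to these conditions. Because laboratories report mixed results, verify the limit with a salt series on fresh protein before dating any batch.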